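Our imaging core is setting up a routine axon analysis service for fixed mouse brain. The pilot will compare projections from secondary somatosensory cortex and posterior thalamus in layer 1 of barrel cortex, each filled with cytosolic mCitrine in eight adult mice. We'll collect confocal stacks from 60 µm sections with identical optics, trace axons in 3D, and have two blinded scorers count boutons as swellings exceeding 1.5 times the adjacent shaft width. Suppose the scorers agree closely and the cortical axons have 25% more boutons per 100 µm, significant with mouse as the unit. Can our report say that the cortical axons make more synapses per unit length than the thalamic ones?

The measured quantity is the number of fluorescent swellings per length of axon. Blinding and close agreement make scorer bias an unlikely explanation for the difference, using the mouse as the unit avoids pseudoreplication, and 3D tracing avoids foreshortening of length. The 25% excess can therefore be accepted as a difference in scored boutons.

Cytosolic mCitrine, however, reports axonal volume, so a synapse enters the count only if it widens the axon enough. A synapse on an unswollen shaft counts as zero, a bouton contacting two spines counts as one, and a swelling containing a mitochondrion but no active zone also counts as one. All three occur in cortex, although results differ between laboratories on how much they distort bouton counts. Many shafts are also thinner than the confocal resolution limit, so whether a small bouton passes the 1.5-fold threshold depends on both blur and shaft calibre. Both scorers would reproduce these errors faithfully.

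The errors would cancel if the two pathways had the same number of synapses per scored swelling. Identical optics cannot ensure this, because cortical and thalamic axons can differ in calibre, bouton size and the frequency of shaft or multiple synapses. As an illustration, take 10 cortical and 8 thalamic boutons per 100 µm. If cortical axons make one synapse per scored bouton and thalamic axons make 1.25, their synapse densities are equal. At 1.5, the ranking reverses. Differences of that size are anatomically plausible, and adding mice would not remove them.

The synapse claim thus carries a real risk of being wrong even in direction. The report should state that cortical axons have 25% more morphologically defined boutons per unit length, and that synapse density was not measured. Any statement about synapses should wait for a calibration in each pathway by serial electron microscopy of labelled segments, including the shafts between swellings.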